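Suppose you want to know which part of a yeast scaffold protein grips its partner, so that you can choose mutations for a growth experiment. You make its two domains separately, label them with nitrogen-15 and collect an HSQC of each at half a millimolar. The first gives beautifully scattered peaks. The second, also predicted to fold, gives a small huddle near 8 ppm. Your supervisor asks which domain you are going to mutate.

Most people would call the second domain unstructured and mutate the first, and they might be discarding the binding site. Folded domains that aggregate tumble slowly, so their core peaks vanish and you see only the loose ends.

So measure it again. Go down to about twenty micromolar, collect many more scans, and add CHAPS gradually to about ten millimolar, keeping temperature and pH fixed. Do scattered peaks come up? Does the total approach residues minus prolines minus one? Then you probably have a folded domain. We have little evidence on how often this happens, so let your own spectra decide.

Now, please don't rule out binding in that tube, because the detergent might suppress it. Label the partner instead, leave out the CHAPS, and add a little more than one equivalent of unlabeled domain. Watch peak heights, since binding to an aggregate can wipe signals out. Aggregates can also be sticky, so run a nonbinding domain too, and compare the scaffold's affinity with and without domain two. Then choose your mutations.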